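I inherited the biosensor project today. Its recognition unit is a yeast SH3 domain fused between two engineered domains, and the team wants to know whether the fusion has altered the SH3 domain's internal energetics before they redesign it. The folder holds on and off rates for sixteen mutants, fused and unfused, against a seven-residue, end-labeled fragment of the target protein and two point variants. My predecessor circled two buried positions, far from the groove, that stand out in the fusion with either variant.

First I need a longer piece of the target, extended with its own flanking residues, and I need full mutant cycles with it in both constructs. That comes before any redesign advice. Every number in this folder describes a complex containing the same small fragment and dye. With more ligand present, the circled couplings could vanish and the fused and unfused maps could look much closer.

It is tempting to trust them because both variants agree, but both have the same ends and label. Nor can I settle this by comparing wild-type affinities, because couplings can shift while that affinity stays put.

I'll order roughly fifteen residues, with the same substitutions. I can't afford all sixteen mutants, so I'll take the circled pair and three whose couplings are close to zero.

Before fitting, I'll compare trace shapes. The short fragment might resolve two conformations and the long one just one. Each Kd must be koff/kon for the same conformation, and I'll record which phases I used.

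My coupling will be RT ln[(Kp × Kl)/(Kw × Kpl)], with p for mutated SH3, l for mutated ligand, w for neither and pl for both. I'll note on the sheet that negative means the pair hurts binding more than additively, as some people flip the sign.

Next comes fused minus unfused, per position and ligand, with errors propagated and several whole cycles repeated. Good kinetics might give me 0.1 kcal/mol per coupling, so I won't build on differences below about 0.2–0.3.

If a difference holds at both lengths, I can tell the team it supports a fusion effect for these ligands. If it goes away, I'll call it specific to the seven-residue complex. That wouldn't prove the long map correct, since I will also have moved the dye, and I'd need a relocated label to untangle that. There is too little precedent to guess the outcome. Meanwhile, my summary will specify length and label and claim no rewired residues.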